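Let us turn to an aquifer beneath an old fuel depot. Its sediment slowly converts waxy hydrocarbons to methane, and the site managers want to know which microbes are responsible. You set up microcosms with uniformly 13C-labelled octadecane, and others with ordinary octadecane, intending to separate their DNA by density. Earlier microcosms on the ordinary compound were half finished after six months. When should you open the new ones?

Notice that the six months were measured without label. With fully labelled hexadecane, methanogenic cultures can fall many weeks behind, far beyond what ordinary isotope effects suggest. For octadecane that is a plausible but unproven risk, so follow methane in both treatments and open each at half its theoretical yield, after subtracting background. Opening them together could give you little heavy DNA and mismatched communities. If you cannot monitor, take controls at roughly five and a half, six and seven months, and labelled bottles at just over six, eight and a half, and ten. Then pair them by measured conversion.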